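A hasty reader, seeing that one neural network layer best matches an auditory brain region in two groups of listeners, would call the match settled. Yet switch from a metric that reweights the network's features to one that doesn't, and another layer can win. Repetition cannot test a choice that every repeat shares.

**Exercise.**

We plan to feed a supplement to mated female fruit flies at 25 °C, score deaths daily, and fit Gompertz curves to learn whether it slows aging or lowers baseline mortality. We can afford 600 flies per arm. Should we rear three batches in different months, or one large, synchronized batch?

**Solution.** One batch gives every observation the same history, so its error bars omit whatever that history contributes. The batch corresponds to the metric, and the aging label to the winning layer, so the label could look more secure than it is. Here, however, new animals are needed, as reanalysis keeps the same history.

Choose three batches. In mice, a survival benefit can replicate while its division between slope and baseline changes sharply, even after a highly significant result. In flies, this is a suspicion to test. Give each batch its own controls, lead with Cox hazard ratios, and fit Gompertz curves separately. Classify the supplement only if the parameter changes recur with similar direction and size.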